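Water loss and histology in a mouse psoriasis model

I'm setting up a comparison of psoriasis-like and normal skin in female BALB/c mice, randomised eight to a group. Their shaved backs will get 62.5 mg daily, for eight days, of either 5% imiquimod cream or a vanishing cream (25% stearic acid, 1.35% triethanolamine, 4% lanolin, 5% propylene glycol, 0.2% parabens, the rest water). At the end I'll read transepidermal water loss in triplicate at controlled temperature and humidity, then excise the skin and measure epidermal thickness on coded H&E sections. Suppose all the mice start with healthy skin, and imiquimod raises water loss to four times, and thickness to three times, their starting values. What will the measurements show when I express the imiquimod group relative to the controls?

The ratios depend on whether the controls stay near their starting values, so I'll follow a control mouse's skin. It is shaved, then rubbed daily with a cream whose water evaporates within minutes, leaving a waxy film that is gradually groomed off. The triethanolamine neutralises only about a tenth of the stearic acid, giving roughly 4% soap. Could eight days of that irritate it? Soap can loosen barrier lipids and prompt keratinocytes to divide, but long-chain stearate is mild, and here it sits in a large excess of solid fatty acid with lanolin. The propylene glycol and parabens are at ordinary, well-tolerated levels. To halve the contrast, this cream would have to double water loss or thickness. I'd expect much less, perhaps a few tens of percent at most, and any shaving damage should have healed by the end.

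Then I think about the skin at the moment of reading. Fresh cream would release water and inflate the value, while its residual film could lower it slightly. A mouse that has just struggled or cooled under anaesthetic also has a different skin temperature. Reading about a day after the last dose, once the animals have settled, makes these effects small beside a fourfold change. The imiquimod skin will still be inflamed then, and its extra cell layers cannot disappear between measurement and fixation. Processing shrinkage should affect both groups similarly.

I therefore expect the imiquimod group to show about four times the control water loss and about three times the control epidermal thickness, perhaps slightly less. A 20% rise in the controls, for example, would give 3.3 and 2.5. The comparison works for psoriasis-like versus essentially normal skin. Since the vanishing cream isn't the exact vehicle, I'd describe the difference as the effect of the imiquimod cream as a whole.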